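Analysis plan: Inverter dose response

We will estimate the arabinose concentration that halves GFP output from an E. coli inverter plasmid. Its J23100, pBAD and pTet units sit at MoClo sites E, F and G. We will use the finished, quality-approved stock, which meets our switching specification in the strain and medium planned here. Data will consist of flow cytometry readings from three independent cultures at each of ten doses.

The plasmid will be used as supplied. Moving promoters behind different four-base scars can change expression over tenfold, which warrants screened spacers when a new build must hit set levels. This construct already performs adequately in its final arrangement under our conditions, and nothing will move.

We will take each culture's median fluorescence, subtract a nonfluorescent control, and fit a decreasing Hill curve to each replicate series. Without any spacer screen, we will report the mean dose that halves output and its confidence interval for this plasmid.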